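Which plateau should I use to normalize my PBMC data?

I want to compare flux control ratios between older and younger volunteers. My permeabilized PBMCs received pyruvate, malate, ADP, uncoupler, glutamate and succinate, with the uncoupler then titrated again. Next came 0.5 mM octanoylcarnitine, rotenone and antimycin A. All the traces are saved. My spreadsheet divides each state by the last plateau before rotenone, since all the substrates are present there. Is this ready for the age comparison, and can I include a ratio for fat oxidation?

Accepted answer: Move your denominator back one step, to the plateau just before octanoylcarnitine. In uncoupled PBMCs already using NADH-linked substrates and succinate, that addition can push oxygen flux down. Dividing by a depressed rate inflates your ratios, and you cannot assume that both age groups are affected equally.

For each state, calculate (state flux − antimycin flux)/(pre-octanoylcarnitine uncoupled flux − antimycin flux). Compare the groups using those values.

The effect is known only from example traces, and its size and mechanism are unsettled. To check yours, compute 1 − (after/before) from antimycin-corrected readings close to the injection, and run a vehicle injection on fresh cells to account for drift. A dip does not by itself mean that a volunteer oxidizes fat poorly.

Unfortunately, such a late addition cannot supply your fat oxidation ratio. For future samples, run a second chamber without uncoupler. Record a baseline with ADP and 0.1 mM malate, add octanoylcarnitine followed by cytochrome c, and use the rise above baseline as your numerator.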